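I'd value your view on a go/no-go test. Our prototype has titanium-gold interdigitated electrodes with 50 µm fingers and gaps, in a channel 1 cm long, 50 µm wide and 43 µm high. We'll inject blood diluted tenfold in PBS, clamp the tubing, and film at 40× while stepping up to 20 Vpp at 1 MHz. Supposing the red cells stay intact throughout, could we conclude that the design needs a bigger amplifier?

That inference assumes that the cells experience the strong field you are paying for. But a field with peaks and troughs also exerts a force on particles, and if that force points towards the troughs, undisturbed particles collect in them. Their survival then tells you about the gentlest place in the device.

On your chip the peaks are at the electrode edges and the troughs are over the centres. With the tubing clamped, negative dielectrophoresis moves the cells into those troughs and nothing carries them out. Intact cells are therefore what you might see even on a perfectly good chip, and you would risk buying power you don't need.

So no, you couldn't conclude that. Stationary cells survive voltages that completely lyse flowing ones, and the decision has to be made under flow. Pump at 10 µL/hr, which gives about 1.3 mm/s and an eight-second transit. Confirm that cells exit with the power off, apply 20 Vpp, and wait several transits. Success means that cells keep entering, none exit or accumulate, and they reappear when you switch off. Discard runs whose outlet nears 50 °C. Work downwards in 1 V steps, repeat at faster flows, and judge your amplifier against the threshold at the speed you need.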